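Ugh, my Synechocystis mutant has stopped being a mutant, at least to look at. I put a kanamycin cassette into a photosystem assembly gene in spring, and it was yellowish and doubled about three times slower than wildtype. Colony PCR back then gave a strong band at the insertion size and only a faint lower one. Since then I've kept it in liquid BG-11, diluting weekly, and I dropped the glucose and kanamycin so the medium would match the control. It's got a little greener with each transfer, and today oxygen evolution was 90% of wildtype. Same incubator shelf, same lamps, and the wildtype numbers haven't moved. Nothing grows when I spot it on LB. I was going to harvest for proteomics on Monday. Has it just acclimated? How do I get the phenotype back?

Most likely wildtype copies of the gene have taken over, so hold Monday's harvest. Synechocystis carries many chromosome copies, and that faint lower band suggests the mutant never fully segregated. Removing kanamycin and glucose then favoured the copies that restore photosynthesis. Acclimation fits poorly with a steady recovery over so many transfers.

Repeat the PCR today with flanking primers, alongside wildtype and any spring material, and add a reaction specific for the intact allele. Also plate dilutions on BG-11 with 5 mM glucose, with and without kanamycin. A strong wildtype band confirms the takeover. If you find only the insertion, the next suspect is a suppressor mutation elsewhere, which kanamycin won't remove. That means returning to an early stock or retransforming, though the suppressor could be worth sequencing.

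To recover the mutant, start from your earliest frozen stock or plate if you have one. Otherwise, pick small, yellowish resistant colonies from the current culture, and start a fresh transformation as insurance. Streak on BG-11 with glucose in dim light, around 5 micromoles of photons per square metre per second, so that losing the gene costs little. Restreak single colonies four or more times, raising kanamycin from about 10 to 25, 50 and 100 micrograms per millilitre. Expect a month or two, and accept a clone only when the intact allele is undetectable. If it persists, the gene may be essential under those conditions, and inducible CRISPRi is the better route.

Freeze two or three independent segregated clones straight away in 8% DMSO at minus 80, and start each experiment from those. For proteomics, match the media by giving the wildtype glucose and the same dim light too. Keep kanamycin in the mutant precultures, omit it only for the final growth, and check the genotype of the cells you actually harvest.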